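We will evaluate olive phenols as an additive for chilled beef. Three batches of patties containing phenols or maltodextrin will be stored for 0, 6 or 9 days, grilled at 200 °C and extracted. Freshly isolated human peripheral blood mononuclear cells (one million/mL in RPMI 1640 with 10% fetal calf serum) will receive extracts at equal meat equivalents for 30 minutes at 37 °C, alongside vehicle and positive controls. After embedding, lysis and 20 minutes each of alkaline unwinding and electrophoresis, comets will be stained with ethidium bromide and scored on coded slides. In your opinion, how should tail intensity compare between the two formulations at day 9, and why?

Tail intensity in your assay reflects strand breaks and alkali-labile sites. Over nine days, heme-driven oxidation in minced beef builds up lipid hydroperoxides, reactive aldehydes and cholesterol oxides, and grilling adds more. Olive phenols intercept lipid radicals and bind iron, while maltodextrin offers little protection. At equal meat equivalents, the phenol patties should therefore deliver less DNA-damaging material.

One thing that could reverse this is phenol carryover, because hydroxytyrosol can oxidize in culture medium and generate hydrogen peroxide. Appreciable damage would probably require tens to hundreds of micromolar. As a rough illustration, 100 mg of phenols per kilogram, tested at 10 mg of meat per millilitre, gives only about 6 μM with complete recovery. Storage, grilling and extraction will lower that, and the cells and serum remove some peroxide. Unless your dose is far higher, this is unlikely to outweigh the protection.

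I also considered whether 30 minutes is too short to reveal a difference. Heterocyclic amines from grilling need metabolic activation, which these cells perform poorly, so they should contribute little. Peroxides and other direct oxidants, however, damage DNA within minutes, and the short exposure limits repair. The assay therefore suits the oxidative products your additive is most likely to reduce.

I would expect lower tail intensity with the phenol formulation than with maltodextrin at day 9, probably still above the vehicle control. The main reason is reduced formation of reactive oxidation products during storage and cooking, perhaps helped by surviving phenols protecting the cells directly. The size of the gap will depend on the dose and on how much phenol lasts through storage.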